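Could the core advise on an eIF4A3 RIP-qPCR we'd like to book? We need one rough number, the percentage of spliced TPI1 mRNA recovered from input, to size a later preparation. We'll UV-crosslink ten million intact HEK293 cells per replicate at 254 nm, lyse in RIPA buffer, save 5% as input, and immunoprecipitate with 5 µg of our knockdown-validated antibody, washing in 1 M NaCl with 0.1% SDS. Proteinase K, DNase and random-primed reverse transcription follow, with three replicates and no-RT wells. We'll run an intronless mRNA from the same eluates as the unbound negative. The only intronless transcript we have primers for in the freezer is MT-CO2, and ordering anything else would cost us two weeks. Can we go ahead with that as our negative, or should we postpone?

An MT-CO2 signal in our eluate would mean that some template survived the washes, so we should work out how it could get there. The transcript is made and translated inside mitochondria, away from eIF4A3, and we crosslink while the cells are intact. It therefore reports RNA sticking to beads or antibody after lysis. It cannot report incidental crosslinking of eIF4A3 to accessible, unspliced RNA, so it may look cleaner than a nuclear-encoded intronless message would.

That would matter if we were claiming that binding depends on splicing. Here we only want the percentage of TPI1 recovered, which comes from TPI1 in the eluate against TPI1 in the 5% input. The negative never enters that calculation, and any incidentally crosslinked TPI1 would come down in the larger preparation too. What we need from the negative is a warning that our recovery is mostly general carryover, and MT-CO2 can give us that.

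Could it mislead us even in that role? It is very abundant, so its Cq may look worryingly early, but expressing it as a percentage of its own input accounts for that. Mitochondrial DNA gives the same amplicon, just as processed pseudogenes might mimic spliced TPI1, but we already have DNase and no-RT wells. It could meet eIF4A3 once the mitochondria dissolve, but uncrosslinked complexes are unlikely to survive 1 M NaCl with SDS. As for TPI1, inefficient UV crosslinking may make recovery small, but that is part of the yield we are trying to measure.

New primers would not change the number we need, and I am confident that they are not worth two weeks. Let's book the run and use MT-CO2 as planned.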